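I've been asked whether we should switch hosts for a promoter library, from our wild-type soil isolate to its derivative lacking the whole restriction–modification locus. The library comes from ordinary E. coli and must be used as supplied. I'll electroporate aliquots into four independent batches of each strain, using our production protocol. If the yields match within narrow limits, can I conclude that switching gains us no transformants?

The obvious objection is one bad batch of competent cells, but four independent batches cover that. More interesting is that I'm judging a removed defence by the final yield alone, and a defence can look negligible when another takes over. Losing a methyltransferase can unleash a nuclease against methylated DNA, so this mutant might well reject our library for a different reason than its parent does.

That would mislead me if I were using the ratio to measure the original system's strength. But I'm choosing between two existing strains for one fixed preparation, and testing that very preparation under working conditions. Any replacement barrier will act in the real library transformation just as it does in my test, so it belongs in the number I want.

I'll run the comparison as planned. If the yields match, I'll report that net transformation with this library is unchanged, and that we can keep our present host.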